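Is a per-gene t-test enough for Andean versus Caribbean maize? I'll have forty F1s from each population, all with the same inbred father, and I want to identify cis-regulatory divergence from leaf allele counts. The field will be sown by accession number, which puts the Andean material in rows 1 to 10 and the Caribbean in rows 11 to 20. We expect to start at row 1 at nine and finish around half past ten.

No, and a different test won't fix that layout. Every Andean leaf would be taken earlier, and from different ground, than every Caribbean leaf. In this kind of material, allelic ratios vary with collection order at hundreds of genes over that interval. Most genes show no detectable change, but the affected ones can outnumber the population differences. The cause could be morning changes in regulation or something tied to position, so merely hopping between the two halves isn't enough.

Sow Andean-Caribbean pairs in randomised blocks and walk them in field order, keeping a record of order, time, team and plot. Filter for reference bias, and check graphically that the populations overlap in order and position. Then fit this for each gene, weighting by read-count precision:

log2(maternal/paternal) ~ population + block + team + cubic(order) within team + design covariates

Publish the adjusted population effects, with the gene totals for both population and order. Surviving differences support cis divergence in leaves under those conditions. Your present map gives only a confounded contrast, so redraw it before sowing.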